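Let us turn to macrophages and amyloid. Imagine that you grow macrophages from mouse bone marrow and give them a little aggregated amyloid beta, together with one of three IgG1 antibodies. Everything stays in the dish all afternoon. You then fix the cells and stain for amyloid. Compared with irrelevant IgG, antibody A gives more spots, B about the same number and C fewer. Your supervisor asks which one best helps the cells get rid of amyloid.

Many of you will say A. But a full sink can mean a fast tap or a blocked drain, and these cells were digesting all afternoon. In microglia fed small amounts of tau, IgG1 that engages Fcγ receptors can halve the stain. Prevent that engagement and complexes still arrive, but pile up to about twice control. So C could be your winner.

Measure spot area above background per living cell, divide by the isotype value from the same preparation, and subtract the result from one. Compare that net lowering across doses in three preparations.

The tau evidence is slim, and amyloid in macrophages may behave differently, so check before ranking. Above all, test an effectorless version of C and look for the spots to return. Stain a distant epitope with a non-mouse antibody. Titrate a lysosomal inhibitor from an hour beforehand, with and without C, remembering that it also slows ordinary digestion. Follow pHrodo-labelled C into acidic compartments, with and without amyloid.

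If those results point to clearance, recommend the antibody that left the least behind.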